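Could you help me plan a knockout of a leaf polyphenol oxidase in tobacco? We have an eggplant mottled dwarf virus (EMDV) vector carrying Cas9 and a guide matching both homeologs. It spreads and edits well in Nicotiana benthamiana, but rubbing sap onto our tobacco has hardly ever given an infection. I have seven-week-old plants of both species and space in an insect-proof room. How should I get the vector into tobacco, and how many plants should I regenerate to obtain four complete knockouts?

Graft N. benthamiana onto a tobacco rootstock, let the union heal, and then inoculate the scion. Tobacco on top seems sensible because growing shoots import phloem sap, but expect roughly threefold more editing with tobacco underneath, probably because it becomes more thoroughly infected. The evidence is limited and the mechanism unproven, so a few reversed grafts make a useful check.

1. Match stem widths. Decapitate the tobacco, leaving several leaves and their axillary buds, and split the stem about 1 cm deep.
2. Insert a wedge-cut N. benthamiana shoot and wrap the union.
3. Heal for seven days at 27°C and 80% humidity in continuous light, then move to 25°C with 16-hour days.
4. Rub fresh sap from vector-infected N. benthamiana onto two scion leaves and rinse. Keep everything contained.
5. Expect scion symptoms in about two weeks and tobacco symptoms two weeks later. Keep the tobacco side shoots, and harvest their young symptomatic leaves about a week after systemic infection.
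6. Sequence amplicons from each homeolog, divide indel reads by total reads, and choose the most edited leaves.
7. Culture sterilized discs without selection on Murashige and Skoog medium with 1 mg/L benzylaminopurine for four to six weeks. Root shoots without hormone for about three weeks.
8. Genotype every target copy, and test separately for virus by RT-PCR.
9. Self the knockouts, including infected ones, whose seedlings should be virus-free. Confirm virus loss and inheritance, since chimeric edits may not transmit.

Expect the share of edited plants to be only about half the leaf editing frequency, apparently because infected cells regenerate poorly. Complete knockouts are rarer still. With well-edited leaves, budget for one in seven: four knockouts need 4 × 7 = 28 regenerants on average, so raise about 45.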